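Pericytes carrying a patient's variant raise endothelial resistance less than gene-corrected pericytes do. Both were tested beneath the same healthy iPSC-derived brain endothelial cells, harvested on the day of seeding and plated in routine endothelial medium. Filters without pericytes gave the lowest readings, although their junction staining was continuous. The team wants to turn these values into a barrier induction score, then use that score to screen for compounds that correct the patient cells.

**Likely problem:** The score may measure recovery from replating. Without ROCK inhibitor, even fresh endothelial cells can lose around half their TEER, and pericytes can restore it. Continuous junction staining does not reveal this weakness. A screen built on that baseline could select compounds that merely relieve plating stress.

**Remedy:** Rebuild the baseline before defining the score. Step 2 matters most.

1. Detach the endothelial cells with Accutase for 15–20 minutes and pool them.
2. Resuspend them in endothelial medium with **10 µM Y-27632**, reserving part of the pool without it for diagnosis.
3. Seed both sets at equal density on collagen IV/fibronectin-coated filters.
4. At 24 hours, give both compartments endothelial medium without inhibitor.
5. Only now assign inserts from each set to wells with patient pericytes, corrected pericytes or no pericytes. Begin near one pericyte per five endothelial cells, and keep everything in endothelial medium. Keep pericytes off the endothelial seeding surface, where they can abolish most of the resistance.
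6. Measure duplicate filters every day for a week, in at least three independent differentiations. Calculate TEER = (resistance − blank resistance) × filter area.
7. Report absolute peaks, along with curves normalized to each differentiation's inhibitor-treated monoculture peak.

**Decision:** If corrected pericytes raise TEER above a high, stable treated monoculture and patient pericytes do so less, the score can reflect barrier enhancement. Run the screen under those conditions.

If the benefit appears only without inhibitor and ends near the treated monoculture value, the genotypes differ in their capacity for rescue. That may still deserve study. In that case, omit the drug deliberately, name the score accordingly, and include pericyte-conditioned endothelial medium, which can give similar recovery.

**Limits:** The evidence covers a narrow range of cell sources, and small pericyte benefits remain possible, so rely on your own crossed comparison. It addresses only paracellular tightness.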